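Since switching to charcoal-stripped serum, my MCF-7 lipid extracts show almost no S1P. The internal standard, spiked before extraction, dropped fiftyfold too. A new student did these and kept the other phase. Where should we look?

Look at the phase that was kept, because the S1P probably went into the other one. Stripped serum can lower real S1P, but it cannot explain losing a standard spiked before extraction.

Check the pH in your protocol. In acidified chloroform/methanol, S1P goes into the lower organic phase. Under alkaline conditions it goes into the upper aqueous phase, and neutral extractions recover it poorly.

- If the other phases survive, run them. Finding the standard there confirms the cause, and you may rescue the samples. For an aqueous phase, acidify, extract with chloroform and keep the lower layer.
- If they are gone, have the student extract spiked blanks and analyse both phases, checking that any acid or base was added.
- If neither phase contains the standard, inject it directly. A weak signal points to the stock or instrument, while a normal one points to handling losses, such as poor redissolving. Sonicating in methanol helps with that.

Don't quantify the current extracts, as ratios are unreliable at such low recovery. Repeat with normal and stripped serum side by side, saving both phases until the data are back. Once the standard recovers, any remaining S1P drop can be put down to the serum change. A single-phase methanol extraction is a good fallback if recovery stays erratic.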